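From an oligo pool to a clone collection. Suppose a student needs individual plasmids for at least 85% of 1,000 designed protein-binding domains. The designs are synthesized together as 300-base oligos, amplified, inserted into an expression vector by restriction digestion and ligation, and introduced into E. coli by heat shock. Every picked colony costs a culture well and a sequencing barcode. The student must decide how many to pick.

Measure design frequencies in the plated transformants before picking anything. Frequencies shift more during cloning than during PCR, even when every insert has the same length. A simulation based on the amplicon is therefore a best case, and it overshoots by anything from roughly ten percentage points to nearly half the pool. No fixed correction covers that range. Nor is extra picking a dependable answer, since it mostly returns designs already in hand.

Plate the transformation on several plates. Scrape many more colonies than you plan to pick, and store the other plates. Extract plasmid from the scraped cells and sequence it alongside the amplicon, using as little further PCR as possible. Subsample both data sets to the same depth, and give undetected designs a frequency of zero.

Next, forecast recovery from each sample. If design i has frequency p_i, and a fraction q of picks are error-free, unmixed clones, the expected share of D designs recovered in n picks is

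C(n) = (1/D) × Σ [1 − (1 − q × p_i)^n].

The colony forecast is approximate, because reads also reflect colony size and plasmid yield. A gap between the forecasts reveals skew without explaining it. Designs might insert or grow unequally, or many colonies might be siblings from too few transformants, but neither explanation has been established.

If only the amplicon forecast reaches 85% at a practical n, reclone. Fairly even libraries are achievable, although neither of the following rescues is proven. First combine several fresh ligations and transformations, aiming for far more independent transformants than picks, and repeat the measurement. If it still falls short, try resynthesizing the depleted designs as a smaller pool. When the colony forecast reaches 85%, pick the corresponding number from the stored plates.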